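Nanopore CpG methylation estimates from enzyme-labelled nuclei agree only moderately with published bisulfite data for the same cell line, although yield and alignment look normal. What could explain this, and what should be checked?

The likeliest explanation is the comparison itself, especially low coverage per site, followed by interference from the labelling. Normal yield and alignment exclude neither. I would check in this order.

1. Rule out sampling noise and mismatched coordinates. Confirm the genome build and zero-based versus one-based positions, merge strands, and require 10 to 20 reads in both datasets. Agreement that climbs with depth or in 10 kb bins points to sampling. Well-covered data typically correlate at around 0.9.
2. Look for labelling interference. Added 6mA can distort nearby CpG signals, so compare heavily and lightly labelled reads, check agreement inside and outside labelled domains, and mask CpGs near labels. If the enzyme is a GpC methyltransferase, exclude GCG sites, where the two marks are indistinguishable.
3. Review the caller. Confirm that the model matches the pore chemistry and discard ambiguous calls. On adenine-labelled R9.4.1 reads, Megalodon's all-context model loses CpG accuracy, so re-call a subset with Nanopolish or nanoHiMe, which tolerate nearby 6mA, and call 6mA separately. For other data, try the best dedicated CpG model. Combine 5mC and 5hmC, as bisulfite does.
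4. Question the reference. Cell stocks drift, particularly in partially methylated domains, so compare a second published dataset and authenticate the line if differences are large.

The most informative experiment is to sequence unlabelled DNA from the same culture. If it matches the published data, labelling is responsible. If it does not, EM-seq on that DNA will separate caller error from real biological differences. Meanwhile, use regional averages if those agree well.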